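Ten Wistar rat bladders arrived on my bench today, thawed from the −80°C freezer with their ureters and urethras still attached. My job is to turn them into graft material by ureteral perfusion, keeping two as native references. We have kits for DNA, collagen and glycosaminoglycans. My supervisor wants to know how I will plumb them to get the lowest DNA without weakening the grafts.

Residual DNA and surviving matrix both depend on how easily fluid escapes the lumen. With only the urethra available, the bladder balloons, and I should expect up to about triple the DNA, a thinned wall, and half or less of the collagen and glycosaminoglycan. Stretching and stagnant fluid are plausible causes, though unproven.

So my first move is to take the apex off. Both ureters then get 26-gauge needles, and I'll set 3 ml/min and make sure nothing backs up. If it does, the cut needs clearing or widening. Only then will I start the 6 hours in 1% Triton X-100, followed by a 1-hour deionized water flush, 2 hours in 1% SDS, and a 24-hour water rinse.

This approach hasn't been widely tested, so I'll process two first and compare their assays, DAPI sections and thickness with my references. I also need dry weights, because the 50 ng/mg DNA target assumes dry tissue. If we miss it despite good drainage, I'll try a nuclease.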